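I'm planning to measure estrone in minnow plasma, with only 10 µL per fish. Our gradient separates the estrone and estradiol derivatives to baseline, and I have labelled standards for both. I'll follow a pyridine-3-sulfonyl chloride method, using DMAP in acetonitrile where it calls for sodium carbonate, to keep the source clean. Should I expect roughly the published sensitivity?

Best answer: People will warn you about cross-talk between the two estrogens, but baseline separation takes care of that. What you can't assume is that a published sensitivity survives a change in what drives the reaction. Being a famous catalyst doesn't guarantee that a compound can do a buffer's whole job, and product that never forms gives no signal.

I would expect worse sensitivity. For estradiol, your combination yields roughly 40% of what carbonate gives, possibly because DMAP deprotonates the phenol less well. That comes from a single lab, and for estrone it is only grounds for suspicion. If it holds, your quantification limit rises about 2.5-fold, and you lose the fish with the lowest levels, labelled standards or not.

Try quinuclidine free base in acetonitrile, which keeps up with carbonate in estradiol sulfonylation. Bases have to be picked reagent by reagent: DMAP manages about 70% with dansyl chloride and works with the aryl fluoride MPDNP-F. Use enough quinuclidine to neutralize the HCl, plus an extra equivalent if your reagent is the hydrochloride. Vary concentration and time in spiked plasma extracts until the signal levels off. Then check raw estrone derivative areas against a carbonate reaction, with both desalted the same way, and look for about 100%.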